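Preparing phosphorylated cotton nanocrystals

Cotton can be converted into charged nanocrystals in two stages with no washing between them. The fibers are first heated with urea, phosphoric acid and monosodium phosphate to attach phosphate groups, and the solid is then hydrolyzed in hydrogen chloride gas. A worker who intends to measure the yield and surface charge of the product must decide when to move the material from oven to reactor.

The transfer should follow 72 hours of curing at 105 °C. If the cure is cut short, the unwashed cotton blackens almost immediately in HCl gas at room temperature, and the damage cannot be reversed. Leftover urea or its decomposition products are probably responsible.

It is natural to stop heating once the solid looks dry, but the mixture continues to lose mass for two days or more. Urea is a white solid that decomposes slowly at this temperature, so neither dryness nor whiteness proves its absence. Stopping at the first trace of brown is also a mistake. Fully cured material is slightly brown outside and colorless within, and HCl deepens the tint only a little.

In practice, combine cellulose (as anhydroglucose units), phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7. Complete the cure with the fumes vented, blend the solid, and let it absorb ambient moisture. About 6.5 wt% water in the whole mixture serves for four hours of hydrolysis in 1.1 bar HCl at room temperature. Build the timetable around three full days of oven time.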